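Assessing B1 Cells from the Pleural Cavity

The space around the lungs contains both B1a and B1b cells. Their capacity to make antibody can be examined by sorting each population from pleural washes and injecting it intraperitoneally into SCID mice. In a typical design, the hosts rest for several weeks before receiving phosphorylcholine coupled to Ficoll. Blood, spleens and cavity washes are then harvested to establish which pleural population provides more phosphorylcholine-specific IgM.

Enumerate B1a and B1b cells separately in every host, and interpret that host's antibody level against both numbers. An animal injected with B1a cells may hold many CD5-negative cells by harvest and respond as strongly as one injected with B1b cells. Neither a comparison of means nor a correction for total B cells will expose this.

Identify B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative, and only afterward apply a CD5 boundary set with staining controls and intact wild-type cells. For each wash, the subset number equals the viable cell count times that subset's proportion of viable cells. Display these numbers by group first. Next, draw one scatterplot of specific IgM for each subset, and calculate Spearman correlations within groups as well as overall. An association with B1b numbers in both groups implicates CD5-negative cells, unless total B1 number performs equally well, which suggests general engraftment.

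This precaution rests on modest evidence from peritoneal cells, and experience elsewhere is inconsistent. Let the harvest counts show whether pleural grafts change. If they remain as sorted, the ordinary group comparison stands.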